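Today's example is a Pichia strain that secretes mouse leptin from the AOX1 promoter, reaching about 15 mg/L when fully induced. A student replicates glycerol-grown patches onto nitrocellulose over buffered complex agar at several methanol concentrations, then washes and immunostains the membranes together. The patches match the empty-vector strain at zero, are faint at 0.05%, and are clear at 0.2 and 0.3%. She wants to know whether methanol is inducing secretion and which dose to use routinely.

The color on such a membrane comes from secreted protein that binds beneath the cells over several hours and is then detected by an enzyme-linked antibody. More protein gives more color until the stain saturates.

That ceiling can matter when a strain secretes grams per liter. Even its uninduced output may be enough to stain fully, so that the plate without methanol looks just like the induced ones. But look at this student's titer. At 15 mg/L, her strain makes roughly a hundredth as much. Her uninduced patches sit at the empty-vector background, and her intermediate dose gives intermediate color. The assay plainly has room to show a difference.

She can therefore read the series in the ordinary way. Methanol is inducing secretion, and she should choose a dose that gives clear staining, here 0.2–0.3%. She keeps the empty-vector patch on each membrane, continues to wash off the cells, holds the development time constant, and gets on with her routine plates.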